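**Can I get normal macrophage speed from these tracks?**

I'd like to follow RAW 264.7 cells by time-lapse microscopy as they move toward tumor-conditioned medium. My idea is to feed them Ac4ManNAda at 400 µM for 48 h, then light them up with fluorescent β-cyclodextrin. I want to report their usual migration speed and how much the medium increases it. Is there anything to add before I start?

First compare labeled and solvent-treated cells by phase contrast, with no cyclodextrin probe in either. That feeding schedule activates RAW 264.7 cells and raises migration, F-actin and CD86 into roughly the LPS range. Your fluorescent tracks therefore can't be assumed to show resting behavior, and simply omitting the probe won't restore it.

In parallel, give cells 400 µM amantadine, 2 mM ManNAc or 400 µM Ac4ManNAc for 48 h, and stain all groups for CD11b and CD86. These test the tag, the plain sugar and the acetylated sugar, respectively. Expect CD11b to increase with amantadine but not ManNAc, though how adamantane does this hasn't been worked out. Check the label for endotoxin as well.

Waiting overnight won't reset the cells, since raised CD86 lasts 48 h or longer after washout. A smaller dose might help, but you'd have to repeat the comparison to know.

Test conditioned against control medium in identically treated cells. Take normal speed from the unlabeled phase-contrast tracks, and report fluorescent tracks as the migration of activated cells.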